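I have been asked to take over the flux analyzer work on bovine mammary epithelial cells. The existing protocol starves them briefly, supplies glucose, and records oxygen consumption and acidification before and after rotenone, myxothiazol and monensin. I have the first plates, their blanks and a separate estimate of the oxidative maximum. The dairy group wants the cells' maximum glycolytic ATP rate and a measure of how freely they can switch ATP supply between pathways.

Before I call all the final acidification glycolysis, I need to know what these cells read with no sugar. Stopping respiration removes respiratory CO₂, yet after monensin a signal can remain, perhaps a sixth of the glucose value. That could noticeably inflate a flexibility index. The evidence for its size is narrow and its source is unsettled, so I have to measure it here.

On the next plates I will put glutamine-only and pyruvate-only cells beside the glucose wells and cell-free blanks, with identical starvation, injections and timing. Earlier readings will not do as a substitute, since glutamine wells can sit at zero until the drugs arrive.

I will subtract the blanks and divide acidification in mpH/min by each medium's buffering power in mpH/pmol H⁺. Next comes respiratory acid, about 0.95 times mitochondrial oxygen consumption for glucose at pH 7.4. After full inhibition that term is zero, so it cannot remove the background. I will convert at one ATP per proton and divide by protein, remembering that this assumes negligible growth and is fully validated only for glucose.

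Calling the glucose result G and each sugar-free result B, I will report G, B and B/G. B gets the label "apparent capacity", because it does not show that either fuel supports glycolysis. I will also calculate G − B within each independent experiment, purely as a sensitivity estimate, since the background may differ with glucose present.

What matters most to the group is whether their conclusions hold. I will calculate flexibility and total capacity, the glycolytic plus oxidative maxima, with and without B, and trust what survives both. Rates before the drugs stay untouched.

If they need an absolute number, I will compare lactate and proton release over the same interval in glucose and glutamine wells. Pyruvate is unsuitable because it can become lactate without net acidification. Acid exceeding lactate by about B in glucose wells would support subtraction, while agreement would argue against it.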